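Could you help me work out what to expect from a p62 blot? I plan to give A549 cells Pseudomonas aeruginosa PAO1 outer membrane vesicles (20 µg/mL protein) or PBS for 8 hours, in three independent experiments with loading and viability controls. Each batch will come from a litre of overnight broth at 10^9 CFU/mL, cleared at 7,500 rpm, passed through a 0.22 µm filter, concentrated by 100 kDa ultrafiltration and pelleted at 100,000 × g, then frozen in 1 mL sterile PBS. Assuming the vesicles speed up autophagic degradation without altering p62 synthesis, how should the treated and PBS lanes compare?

The detail that stands out is that your litre starts with about 10^12 bacteria, and both ultrafiltration and ultracentrifugation would concentrate any that remained along with the vesicles. Live PAO1 could alter autophagy by itself, so it is worth estimating how many might reach the cells.

The clearing spin should remove roughly 99% or more, leaving at most around 10^10. The decisive step is the 0.22 µm filter. P. aeruginosa is roughly 0.5 to 0.8 µm wide, and sterilising membranes are designed to retain about 10^7 cells per square centimetre of an even smaller organism. An intact filter of a size suited to a litre should therefore pass essentially none. Each well then receives only a fraction of the preparation, and even a stray survivor, doubling every 40 to 60 minutes, would give only hundreds to a few thousand bacteria by 8 hours, among hundreds of thousands of A549 cells. A consistent effect from infection would require substantial filter failure or contamination in batch after batch, and nothing here suggests that.

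**You should expect a weaker p62 band in the vesicle-treated lanes than in the PBS lanes.** p62 binds ubiquitinated cargo and LC3, is enclosed in autophagosomes, and is destroyed with the cargo in lysosomes. If synthesis stays constant while degradation speeds up, the pool shrinks. Eight hours is a reasonable interval for seeing this, although the size of the fall depends on basal turnover and how strongly the vesicles stimulate it. A partial reduction is more likely than disappearance.

Quantify the band at about 62 kDa within the linear range of detection, normalise it to your loading control, and compare treated with PBS within each experiment. With loading and viability comparable, the treated-to-PBS ratio should be below 1 across the three repeats.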